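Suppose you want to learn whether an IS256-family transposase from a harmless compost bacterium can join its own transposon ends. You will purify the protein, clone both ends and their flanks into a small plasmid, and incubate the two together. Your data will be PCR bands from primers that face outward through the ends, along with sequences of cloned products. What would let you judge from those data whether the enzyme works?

A junction band requires active enzyme, a donor it can use, and enough product to amplify. A blank lane therefore cannot single out the enzyme. For the related ISCth4 transposase in vitro, the donor is decisive: linear plasmid yields detectable joining, while supercoiled plasmid does not. That isn't established for your protein, but it is a reason to vary the DNA's form.

So prepare supercoiled, topoisomerase-relaxed and linear donor, making the single cut away from ends, flanks and amplicon. Check each on a gel, purify them alike and react equal amounts. Since shape can also affect amplification, linearize the circles after stopping the reactions. Since PCR produces background, sequence the expected product to verify joined ends and flank-derived spacers. Then compare yields by quantitative PCR against inactive-enzyme controls.

The choice follows from the pattern. If nothing works, test the PCR and the enzyme's integration activity with synthetic junctions. If supercoiled donor yields enough, keep it. If only relaxed and linear work, supercoiling is implicated, and you can use either. If only linear works, that points to opening the circle, and you should cut first.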